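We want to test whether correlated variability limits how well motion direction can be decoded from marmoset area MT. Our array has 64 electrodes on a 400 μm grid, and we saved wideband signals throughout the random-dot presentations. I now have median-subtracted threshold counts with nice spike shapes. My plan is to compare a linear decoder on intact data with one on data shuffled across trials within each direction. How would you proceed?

Shuffling also destroys electrical correlations, which you could mistake for a coding effect. Despite your spacing, referencing and spike shapes, common background may be causing simultaneous crossings. Look for ±0.5 ms coincidences broadly exceeding the other electrode's rate times 1 ms.

If you find them, whiten before thresholding. Multiply the high-passed, referenced signals by (C + εI)^(−1/2), with C their channel covariance and ε small. Use that output to locate events above 3σ, recalculate C from the input without them, and whiten the whole input again. Detect at about −6σ, confirm that the excess has gone, and then compare decoders.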